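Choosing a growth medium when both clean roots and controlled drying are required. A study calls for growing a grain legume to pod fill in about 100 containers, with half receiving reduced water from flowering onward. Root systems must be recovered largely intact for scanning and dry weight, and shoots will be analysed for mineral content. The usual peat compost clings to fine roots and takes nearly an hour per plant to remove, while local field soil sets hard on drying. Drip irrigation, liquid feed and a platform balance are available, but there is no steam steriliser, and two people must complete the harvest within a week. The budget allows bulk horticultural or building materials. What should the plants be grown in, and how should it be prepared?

I'd use washed, lime-free sand mixed with calcined clay granules, about two to one by volume. Sand falls off roots in water, while the clay holds enough moisture to slow drying, and neither sets hard. Sand alone is cheaper and better for trace element work, but dries more abruptly. Avoid vermiculite, perlite and bark, which cling to roots.

1. Buy one batch of sand, mostly 0.25 to 1 mm, and clay of about 1 to 3 mm. Reject sand that fizzes in vinegar. For 100 containers of 8 litres, allow about a cubic metre in total.

2. Rinse both until the water runs clear. Fresh material needs no steaming, but disinfect reused pots with dilute bleach and rinse them.

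3. Soak the mix in feed several times, because calcined clay binds phosphate and can release other minerals. Aim for drainage at pH 6 to 6.5, and keep a sample for analysis.

4. Fill containers about 40 cm tall to equal weights over mesh, and measure the moisture in a sample to get their dry weight. Saturate, drain overnight and weigh again to find the water held. If you use PVC pipe, line it with polythene sleeving, which eases root removal. Bare pipe can also stunt wick-watered soybean, though that may not apply under drip.

5. Drip on half-strength complete feed once or twice daily, with some drainage. Inoculate with the right rhizobium and cut back nitrogen if nodulation matters.

6. From flowering, weigh daily and restore controls to 80 to 90% of the water held. Lower the others over a week to about 30 to 40%, adjusting to plant response. Give both groups equal nutrients and make up the difference with water. A gravel mulch limits evaporation.

7. Cut and bag shoots first to keep them free of grit. Then soak each pot, slide the roots into a tub and rinse over a 0.5 mm sieve. Store them in 50% ethanol if scanning must wait, accepting a small loss of dry weight.

Trial six pots first to check growth, drying and washing time. Take them right through pod fill before buying the clay in bulk, because some calcined clays that handle water well can cause dead leaf spots and early death in soybean, and other legumes may or may not react. Grow a few in sand alone alongside, and change product if only those in the clay mix suffer. At 20 minutes per plant, two people can finish washing in three days.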